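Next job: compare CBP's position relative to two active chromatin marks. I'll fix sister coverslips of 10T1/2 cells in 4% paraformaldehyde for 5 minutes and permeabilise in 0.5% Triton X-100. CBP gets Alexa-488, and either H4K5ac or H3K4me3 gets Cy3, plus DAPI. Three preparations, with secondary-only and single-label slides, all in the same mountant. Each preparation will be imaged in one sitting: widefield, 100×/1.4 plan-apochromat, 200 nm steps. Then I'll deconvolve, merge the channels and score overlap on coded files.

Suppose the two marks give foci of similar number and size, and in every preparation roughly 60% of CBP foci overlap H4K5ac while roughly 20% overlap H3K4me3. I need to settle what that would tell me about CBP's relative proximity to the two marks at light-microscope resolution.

The obvious reading is that CBP foci lie close to H4K5ac more often than to H3K4me3, by about threefold. A more abundant mark, or one with larger foci, would collect more overlaps by chance, but these two are similar in number and size, so that doesn't explain the difference.

Could misregistration between the green and red channels undo it? Chromatic shift can move foci into or out of overlap. With a plan-apochromat I'd expect roughly tens of nanometres laterally and perhaps 100 to 200 nm axially, enough to change some borderline calls. To create a 40-point difference, though, it would have to act very differently on the two marks. Both are read in Cy3 against CBP in Alexa-488, through the same optics, in the same mountant and in the same sitting. They therefore share the offset, which could nudge the absolute percentages but has no plausible way to turn equal associations into 60% and 20% in all three preparations.

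The single-label and secondary-only slides cover bleed-through and nonspecific secondary binding, and the coded files keep my expectations out of the scoring. Overlap here means lying within roughly 200 to 300 nm laterally and 500 nm or more axially, so it describes a shared neighbourhood, which is the scale I'm asking about.

The straightforward reading holds. At light-microscope resolution, CBP foci in these cells are preferentially associated with H4K5ac, overlapping it about three times as often as they overlap H3K4me3.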